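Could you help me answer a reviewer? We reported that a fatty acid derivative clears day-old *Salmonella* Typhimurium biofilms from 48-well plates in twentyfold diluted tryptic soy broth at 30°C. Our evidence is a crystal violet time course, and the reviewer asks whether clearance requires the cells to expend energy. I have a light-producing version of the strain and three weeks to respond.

Spend the first week finding a sodium azide dose that really silences your biofilms. It will probably be near 6% (w/v) for 2 hours. The familiar 0.02–0.2% can leave cells working, making an energy-dependent effect look passive.

The higher figure rests on little evidence, so run 0.5–10% in your broth beside untreated wells. Measure light every quarter hour overnight, and take the gentlest treatment that stays at background long enough for your assay. Weigh this potentially lethal powder in a fume hood, and wash plates before acid touches them.

In week two, pretreat and compare derivative with vehicle at 2 and 4 hours, both in full-strength azide and after removing it. Track luminescence on a second plate. Subtract blanks, divide each derivative stain by its matched vehicle, and multiply by 100.

Your strongest evidence for energy dependence would be intact biomass under azide, with clearance returning after removal. Clearance despite darkness suggests the opposite. If neither clears, recheck the derivative on unexposed biofilms.

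Use week three for viable counts and equimolar sodium chloride controls.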